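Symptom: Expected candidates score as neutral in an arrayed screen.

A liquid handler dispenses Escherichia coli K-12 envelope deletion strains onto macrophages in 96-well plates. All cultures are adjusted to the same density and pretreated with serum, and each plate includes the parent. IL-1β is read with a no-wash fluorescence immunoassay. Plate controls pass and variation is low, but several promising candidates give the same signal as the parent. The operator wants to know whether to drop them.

Action: Retest those candidates with intracellular dose measured, and establish whether that dose drives the signal before dropping any. The dispenser equalizes only input. Each deletion can alter phagocytosis, particularly in serum, so a weak inducer that is engulfed readily can score as neutral. A poorly engulfed strain can likewise become a false hit. Plate quality statistics detect neither error.

Procedure:

1. Lay out candidates and parent, opsonized and unopsonized, each with cytochalasin D or vehicle. Prepare replica plates for early counts, late counts, and imaging.
2. Plate every inoculum for colony-forming units (CFU). Check each strain's growth in the assay medium and its killing by the antibiotic.
3. Centrifuge briefly, allow roughly 30 minutes for engulfment, and apply antibiotic for roughly an hour.
4. Wash and gently lyse the early replica. Calculate percent uptake as 100 × intracellular CFU / inoculum CFU.
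5. Hold the late replica in antibiotic. Read its supernatants, then lyse those wells and calculate percent survival as 100 × later CFU / initial intracellular CFU.
6. Label the imaging replica with different antibacterial antibody colors before and after permeabilization. Score bacteria bearing only the second label as internal, since colony counts miss those killed rapidly. Confirm here that the blocker worked for every strain.

Decision: Retain a neutral candidate with excess intracellular bacteria if blocking uptake reduces release, or if an inoculum titration exposes a deficit at the parent's load. Where a confirmed block leaves the signal intact, do not explain the score by uptake, as extracellular bacteria can also elicit IL-1β.

Avoid ranking by signal per CFU, which presumes a linear response. A deficit confined to serum-free wells is also insufficient, because opsonization can suppress signaling itself.

Mark strains matching the parent in uptake, survival, and release as showing no detectable contribution at comparable load, with redundancy still possible. Mark those without uptake data as unresolved.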